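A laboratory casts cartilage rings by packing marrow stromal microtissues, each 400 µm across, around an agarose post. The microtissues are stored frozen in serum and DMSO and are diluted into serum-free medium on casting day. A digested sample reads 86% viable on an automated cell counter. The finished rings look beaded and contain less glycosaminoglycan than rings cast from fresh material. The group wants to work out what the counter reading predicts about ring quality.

Begin with how the reading arises. Digestion mixes cells from every depth, so the counter discards their positions. For a uniformly populated sphere of radius R, killing a shell of thickness t leaves a viable fraction V = (1 − t/R)³. Rearranging gives t = R(1 − V^(1/3)). With R = 200 µm and V = 0.86, t is about 10 µm. The reading is therefore compatible with an entirely dead surface.

Next, consider how a ring forms. Every joint consists of two surfaces pressed together. Dead cells there apparently remain trapped in matrix, producing glycosaminoglycan-poor seams that can outlast two weeks of culture.

Finally, ask what could injure surfaces selectively. Direct dilution withdraws protein along with DMSO, and the outermost cells meet the change first. The presumed injury is the sudden fall in oncotic pressure, the osmotic pressure due to proteins. It follows that DMSO should leave while protein stays high, and that protein should then fall gradually. Using warm solutions, proceed as follows.

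1. Thaw at 37 °C and wash each 1 mL of vial contents in 10 mL of DMSO-free medium with 90% serum.
2. Hold the microtissues in 50% serum for five minutes.
3. Hold them in 10% serum for another five.
4. Wash and resuspend them in serum-free chondrogenic medium.

Cast at 2% oxygen, preferably with five-day microtissues, because 20% oxygen also gives pale joints and older microtissues fuse less well.

This argument does not prove the mechanism, since extra washes also alter DMSO removal, and the supporting evidence is slight. Test it with stepped, directly diluted and never-frozen groups matched for donor, age and oxygen. Image intact microtissues by confocal live/dead staining, including an ethanol-killed control. At fourteen days, examine the joints and measure the Alcian blue-positive area fraction. Stromal rings may stay slightly paler than fresh ones even after careful washing.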